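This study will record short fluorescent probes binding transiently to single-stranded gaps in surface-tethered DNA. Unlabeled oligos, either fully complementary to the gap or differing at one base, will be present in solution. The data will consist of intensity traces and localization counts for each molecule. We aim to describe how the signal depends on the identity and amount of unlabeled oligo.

The analysis will allow dwell time to fall along with total binding. A model in which competitors only occupy empty gaps holds dwell constant, yet a complement at 100–600 nM can cut it substantially without any designed toehold.

1. Each competitor will have its own concentration series, including zero.
2. Dwell distributions will be refitted at every concentration. Where two exponentials are needed, the mean will be τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ the component populations.
3. We will test 1/τ = 1/τ₀ + kC, where C is competitor concentration and τ₀ is the competitor-free dwell, estimating k from our data.
4. Event frequency will be reported separately. Shorter exposures will test for missed events, and a closing competitor-free recording will test for lost sites.
5. Matched and mismatched competitors will be compared by localizations per molecule, interpreted as reflecting frequency multiplied by dwell.

Shortening is best supported for one short gap in crowded, magnesium-rich buffer, and findings elsewhere are mixed. We will therefore verify it under our conditions and adopt pure blocking if dwells remain level.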